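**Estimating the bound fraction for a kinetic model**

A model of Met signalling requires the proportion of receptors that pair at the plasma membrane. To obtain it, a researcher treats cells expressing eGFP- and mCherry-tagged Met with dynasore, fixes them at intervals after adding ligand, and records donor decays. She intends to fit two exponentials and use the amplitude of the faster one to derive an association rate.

The rate is meaningful only if the fast component comes from receptors. Dynasore fluoresces, can persist in fixed preparations, and decays quickly enough to be fitted as bound donor. A treated donor-only reference cannot reliably remove it, since its contribution varies with cell brightness. Before modelling, image identically processed cell-free, untransfected and donor-only samples with and without drug. Added glow or a faster donor-only decay signals contamination, as does acceptor anisotropy that rises while lifetime falls. If contamination is appreciable, collect the time course again with dominant-negative dynamin.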